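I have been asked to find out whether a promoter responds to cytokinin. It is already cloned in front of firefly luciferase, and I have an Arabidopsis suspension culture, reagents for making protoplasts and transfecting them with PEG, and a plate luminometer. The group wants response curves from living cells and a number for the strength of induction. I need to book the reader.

Transfecting in the afternoon and reading tomorrow would be convenient, but what would the plasmid do all night? It would make luciferase without any hormone. Fold induction is 1 + S/B, with S the induced signal and B the background, so a growing B could hide most of the response even while the cells' own genes respond normally. I might wrongly call the promoter unresponsive.

So I will book the reader for the day of transfection. If I finish washing at 08:00 and hold the cells at 25°C, I can add 200 µM D-luciferin at 14:00, with each transfection split into at least four mock and four treatment wells. I will read every 5 minutes, add 1 µM trans-zeatin or mock at 15:00, and continue for up to 10 hours.

After checking that the baselines agree, I will integrate the post-treatment curves and report both treated divided by mock and treated minus mock.

The six-hour figure comes from just one culture, so I should also try 4 hours, 8 hours and overnight, judging by separation relative to noise.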